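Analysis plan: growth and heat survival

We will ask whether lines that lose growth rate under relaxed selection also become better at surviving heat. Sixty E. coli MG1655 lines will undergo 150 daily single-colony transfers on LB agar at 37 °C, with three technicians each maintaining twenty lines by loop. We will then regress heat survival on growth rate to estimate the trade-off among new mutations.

The regression requires uniform sampling within colonies. Under these conditions, repeatedly picking centers yields slower growth and better heat survival than picking edges, despite single-cell bottlenecks. Technicians with different habits could thus create the very correlation we intend to estimate, even while choosing colonies randomly.

All three will therefore mark plates before spreading, harvest the nearest colony at 24 h, resuspend it entirely in PBS, and plate a dilution of the mixed suspension. We will fit the regression to lines maintained this way from the first transfer.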